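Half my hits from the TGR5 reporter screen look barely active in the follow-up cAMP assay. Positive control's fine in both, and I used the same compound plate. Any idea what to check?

Most likely, many of those hits are weak or partial agonists that the reporter flatters. A CRE reporter amplifies a small cAMP rise over hours, while a direct assay captures it over minutes. A strong positive control can look fine in both, so compare its full curves. If its EC50 is tenfold higher in the cAMP assay, your micromolar hits may simply have moved out of range.

The other main possibility is that they are reporter artifacts. Luciferase inhibitors can stabilize the enzyme and raise the signal, and other compounds boost transcription, inhibit phosphodiesterases, or activate endogenous receptors. The quickest way to separate these from weak agonists is to repeat the reporter assay in matched cells lacking TGR5, with forskolin as the positive control. Drop anything similarly active there. Include a condition with a little forskolin alongside each hit, since phosphodiesterase inhibitors can look silent when basal cAMP is low.

For the survivors, make the cAMP assay more sensitive. Start with 0.5 mM IBMX and a 30-minute stimulation, and run curves up to 30 µM if solubility allows. Titrate cell number so that small responses fall within the useful part of the standard curve, and convert raw signals to cAMP concentrations before comparing them. A modest agonist such as chenodeoxycholic acid makes a better sensitivity control than a potent synthetic one. If hits still look weak, repeat the curves at two hours and see whether they gain on the control, since a short incubation can understate a slow agonist's potency.

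Also check that both assays use the same receptor species and similar expression levels. Human and mouse TGR5 can differ considerably in their response to synthetic ligands, and partial agonists fade when there are fewer receptors. If the compound plate sat around or was repeatedly thawed between assays, retest a few hits from fresh stocks.

If a hit needs TGR5 but still gives little cAMP, test it against an EC80 of your control, since a partial agonist at the same site should pull that response down. Meanwhile, move ahead with the half that confirmed, putting them through the same counterscreen.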